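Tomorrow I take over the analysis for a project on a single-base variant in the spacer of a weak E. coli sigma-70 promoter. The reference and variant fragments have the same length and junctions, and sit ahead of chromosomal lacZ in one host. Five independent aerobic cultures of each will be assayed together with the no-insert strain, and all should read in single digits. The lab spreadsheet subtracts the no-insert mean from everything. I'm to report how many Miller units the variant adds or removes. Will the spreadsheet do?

The quantity wanted is an absolute difference between two matched fragments, with the same blank taken from both. If their means are V and R and the no-insert mean is N, the spreadsheet gives (V − N) − (R − N), which is V − R. The blank drops out.

Readings this low do cause trouble when the question is whether a fragment has any promoter activity. A no-insert strain can sit around twice as high as the fragment's own background, and subtracting it can wipe out a real signal. But I'm only reporting the change caused by one base, and no value of N can alter that. Even if a corrected mean comes out negative, the difference holds.

For the uncertainty, I'll calculate each fragment's standard error from its five cultures and combine them as √(SE_V² + SE_R²). The error in N doesn't enter, since that shared number cancels.

The planned strains are enough. I'll use the spreadsheet as it stands and report variant minus reference in Miller units, with its standard error.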